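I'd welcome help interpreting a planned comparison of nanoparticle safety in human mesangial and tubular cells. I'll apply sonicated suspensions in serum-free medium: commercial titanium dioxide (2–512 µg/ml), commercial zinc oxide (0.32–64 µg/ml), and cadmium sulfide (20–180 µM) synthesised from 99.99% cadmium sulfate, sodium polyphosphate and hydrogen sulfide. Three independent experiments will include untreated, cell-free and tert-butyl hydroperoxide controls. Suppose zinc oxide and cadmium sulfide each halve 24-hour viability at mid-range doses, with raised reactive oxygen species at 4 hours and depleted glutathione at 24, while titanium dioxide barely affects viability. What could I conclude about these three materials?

If this comparison misled you despite clean controls, the likeliest route would be something arriving with the particles, since untreated and peroxide wells cannot reveal that. Foreign metals are one candidate, but the amounts are too small. A 0.01% impurity in your cadmium salt gives roughly 20 nM at the top dose, and even 0.1% in zinc oxide gives only about 1 µM. Metal shed by a sonicator probe is also unlikely to rival tens of micromolar zinc or cadmium, and harmless titanium dioxide, sonicated alike, would argue against it.

Dissolved zinc and cadmium matter more. Unreacted cadmium could contribute if several percent remained, but cadmium sulfide is so insoluble that sufficient hydrogen sulfide should precipitate it almost completely. Ions released later, in the medium or inside lysosomes, may well explain much of the toxicity, especially for zinc oxide. That would be part of how these materials cause harm, so it would leave your comparison intact. Ultrafiltrates and matched soluble salts would be needed only to claim a particle-specific effect.

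You could conclude that these zinc oxide and cadmium sulfide preparations are cytotoxic to both kidney cell types, with accompanying oxidative stress, while this titanium dioxide is much less acutely toxic, even at higher mass doses. Use common units before ranking the first two: 20–180 µM cadmium sulfide is about 3–26 µg/ml. Showing that oxidative stress causes the death would take a rescue experiment, and the findings apply to 24-hour serum-free exposure, without establishing safety in an animal.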